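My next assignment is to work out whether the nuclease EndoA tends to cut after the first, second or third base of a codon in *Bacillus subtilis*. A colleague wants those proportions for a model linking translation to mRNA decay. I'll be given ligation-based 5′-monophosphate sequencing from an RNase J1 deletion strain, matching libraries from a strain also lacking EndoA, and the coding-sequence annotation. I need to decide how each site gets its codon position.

The obvious route is to take each EndoA-dependent peak as the first nucleotide after the cut, +1, and read off its frame. That would put cuts in the wrong class. EndoA leaves a 5′-hydroxyl that ligation misses, and in *B. subtilis* lacking RNase J1 the peak appears at +3. A cut between codons would look like a cut after the second base. I can't just rotate the classes back, because some peaks shift by four or more nucleotides, depending on downstream bases. The EndoA deletion won't distinguish them, since it removes original and shifted ends alike.

First, I'll compare +1 and +3 at expressed EndoA recognition sites and at the glmS ribozyme's known self-cleavage site. A peak must exceed 10 reads per million coding-sequence reads and 7.5 times the 90% winsorized mean of the downstream 50 nucleotides, skipping the nearest two. Sites where +1 dominates need no correction. An absent peak tells me nothing, so those sites need expression and cleavage tested in the next step.

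Second, wherever +3 or a later position dominates, I'll locate the cut with end-enriched RNA sequencing (Rend-seq), using 25 seconds of fragmentation and 15–45-nucleotide fragments. Its cDNA circularization recovers +1. Shifted ends can appear too, and I mustn't count them as additional cuts. Without access to Rend-seq, I'd first try phosphorylating before ligation, trusting that only if it brings back +1 at glmS.

Third, I'll confirm each bond from the upstream fragment's 3′ end, which stays at the cut. That requires Rend-seq with T4 polynucleotide kinase dephosphorylation in cells lacking PNPase, RNase R, RNase PH and YhaM.

Finally, I'll number the first base of the start codon 1 and divide the upstream fragment's last coordinate by three. Remainders of 1, 2 and 0 mean cuts after the first, second and third base. Both mutant backgrounds show EndoA cleavage not seen in wild type, so I'll label the proportions by strain and give my colleague one count per confirmed bond.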